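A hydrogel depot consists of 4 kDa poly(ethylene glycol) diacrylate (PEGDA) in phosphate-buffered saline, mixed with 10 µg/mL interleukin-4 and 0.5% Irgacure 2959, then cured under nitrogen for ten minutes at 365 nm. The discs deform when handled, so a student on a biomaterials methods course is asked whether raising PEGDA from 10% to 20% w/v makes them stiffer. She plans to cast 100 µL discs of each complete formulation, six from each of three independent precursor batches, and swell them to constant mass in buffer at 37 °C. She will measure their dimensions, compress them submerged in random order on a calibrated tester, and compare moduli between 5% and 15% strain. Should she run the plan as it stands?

The comparison depends on both formulations curing properly and on the test reflecting the material rather than the disc's size. Doubling PEGDA should give more load-bearing chains per volume and waste fewer in loops, so a substantial increase in modulus is expected unless something in this mixture interferes.

The protein is one candidate, since it can react with radicals or acrylates. However, 10 µg/mL interleukin-4 is under 1 µM, against roughly 50 mM acrylate in the weaker formulation, which is far too little to alter the network. Whether it stays active matters for the eventual depot, but not for this question.

Uneven curing is another. A 100 µL disc is a few millimetres thick at most, and Irgacure 2959 absorbs so weakly at 365 nm that light will reach its base with little loss. That also makes initiation slow, but nitrogen limits oxygen inhibition, and the initiator loading and exposure are generous. Both groups receive the intended cure, so the result applies to the depot as it is actually made.

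The formulations will swell differently, but she measures dimensions at constant mass, so stress and strain will use the right geometry. Submersion prevents drying, and starting the fit at 5% strain reduces the influence of initial contact. Ester hydrolysis in neutral buffer takes weeks to months, whereas swelling should take a day or two. Water movement during compression could shift the apparent modulus modestly, but much less than the expected effect of doubling the polymer.

Finally, three independent batches will show whether the difference survives preparation variability, and random order protects against instrument drift. None of these concerns undermines the comparison, and she should run the plan as it stands.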